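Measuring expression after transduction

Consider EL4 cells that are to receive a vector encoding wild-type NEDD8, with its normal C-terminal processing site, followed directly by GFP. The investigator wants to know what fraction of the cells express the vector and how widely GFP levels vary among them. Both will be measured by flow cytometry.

Fluorescence underreports protein in EL4 cells when non-cleavable NEDD8 stays attached directly to GFP. Reporters of that kind need a SIINFEKL spacer and comparison with a blot.

Here the processing site is intact, so cellular proteases remove NEDD8 and release ordinary, bright GFP. Its fluorescence is a sound measure of vector expression, and no spacer is required. The investigator should gate on live single cells, set the threshold with untransduced EL4 cells, and report the positive fraction and intensity distribution from flow.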